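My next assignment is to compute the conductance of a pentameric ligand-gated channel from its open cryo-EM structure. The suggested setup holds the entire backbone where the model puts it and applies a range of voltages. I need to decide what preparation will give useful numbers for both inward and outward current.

Holding the entire backbone locks the extracellular entrance along with the pore. In ELIC5, that leaves outward conductance correct but inward conductance roughly fourfold low. Relaxing first recovers the inward value and cuts the rectification ratio by over half, at the price of excess outward current. My channel may differ, so I'll compare both polarities with recordings. If entry is selectively weak, my first move will be about 1 µs without backbone restraints or voltage. Since freed pores can collapse, I'll then restrain my voltage runs only to settled snapshots that remain open.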